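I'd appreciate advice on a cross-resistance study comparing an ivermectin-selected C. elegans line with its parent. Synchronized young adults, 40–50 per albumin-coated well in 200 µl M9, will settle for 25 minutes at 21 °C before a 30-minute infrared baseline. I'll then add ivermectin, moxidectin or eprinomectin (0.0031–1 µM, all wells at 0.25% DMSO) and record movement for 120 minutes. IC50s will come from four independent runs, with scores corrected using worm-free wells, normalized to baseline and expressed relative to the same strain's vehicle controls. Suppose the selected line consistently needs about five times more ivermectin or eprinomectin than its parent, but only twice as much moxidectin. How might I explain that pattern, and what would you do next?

Before we draw a mechanism, let's ask whether the assay could create this pattern. DMSO can affect movement, but 0.25% is generally well tolerated over two hours, every well receives it, and each strain is compared with its own vehicle control. To explain our result, it would have to alter drug sensitivity severalfold in one strain, and differently between drugs. That is very unlikely.

We should also consider timing, since a 120-minute IC50 reflects both drug entry and action at the target. Moxidectin is more lipophilic and may reach its target at a different rate. That could contribute to the ratios, but slower entry in the selected line would itself be a resistance mechanism. Our existing recordings can show whether the shifts persist late in the run or shrink as the worms catch up.

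Now we can sketch the structures. Ivermectin and eprinomectin are avermectins carrying a disaccharide, whereas moxidectin is a milbemycin without it. All three act on glutamate-gated chloride channels, but moxidectin interacts somewhat differently with them and is generally less readily exported by P-glycoproteins. Selection with ivermectin could therefore protect strongly against its close relative and only partly against moxidectin.

I'd read this as real, unequal cross-resistance, with reduced drug accumulation as the leading explanation and altered channels as the alternative. Next, we would run DiI filling of the amphid neurons, since sensory cilia defects are a known route to ivermectin resistance, and repeat the curves with verapamil at a concentration that leaves movement intact. If efflux matters, the inhibitor should narrow the strain difference, especially for the avermectins, and we would follow with pgp expression and knockouts. Sequencing both lines, with attention to avr-14, avr-15, glc-1 and the dye-filling genes, would supply candidates to test in the parent. A larval development assay would then show whether the pattern extends beyond acute paralysis.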